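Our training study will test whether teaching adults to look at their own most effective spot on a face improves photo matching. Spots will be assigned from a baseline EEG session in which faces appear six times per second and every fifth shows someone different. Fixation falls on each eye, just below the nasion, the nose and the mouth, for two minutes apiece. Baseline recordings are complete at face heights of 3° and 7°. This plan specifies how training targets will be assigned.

Step 1 establishes which size can support assignments. We will pool occipitotemporal electrodes and sum segments centered on the oddball harmonics seen in the group spectrum, excluding base-rate multiples. A response counts when it lies more than 1.64 noise SDs above the mean of about 20 nearby bins, with the adjacent and two most extreme bins dropped.

Step 2 discards any size at which most participants fail somewhere. We expect to discard 3°, where only about one person in seven should pass throughout. Its patchy results will look like personal preferences, but noise around a weak response produces the same appearance. The 7° faces lie on the detection plateau that begins near 6.7°. The sizes will not be averaged.

Step 3 flags a spot whose baseline-corrected amplitude exceeds the participant's median by 2.5 × 1.4826 × the median absolute deviation. A second recording must confirm it.

Step 4 gives everyone without a confirmed spot a target just below the nasion. This default has only modest support, so these participants will be analyzed separately.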